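A measurement can fail because something in the way never let the participants meet. In whole mouse embryos, stains can miss faint gene activity in the jaw, possibly because probes penetrate the dense tissue poorly. The gene seems to start late. Adding more probe does not help, whereas thin frozen slices reveal the earlier activity.

Obstacles can keep things in, too. RNA prepared from sputum can retain bacterial DNA despite a DNA-removal column, probably because intact bacteria shelter it. Breaking them with ceramic beads lets the column work. In both cases, the useful change seems to be better access.

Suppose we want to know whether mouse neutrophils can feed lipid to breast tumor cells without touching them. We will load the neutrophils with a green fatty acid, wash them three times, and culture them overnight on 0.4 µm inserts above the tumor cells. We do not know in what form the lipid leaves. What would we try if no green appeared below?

Once again, the result depends on passage through an obstacle that may admit some things and stop others. The insert stands where the jaw tissue or bacterial wall stood. Fatty acids bound to albumin fit its pores, but large vesicles and budded droplets may not. Transfer would be underestimated, perhaps enough to suggest that the cells must touch.

Here nothing needs slicing or breaking. Conditioned medium, the liquid in which donors have been kept, can reveal transfer that inserts miss, and should always accompany them. Collect it after about 24 hours, spin out the cells at 300 × g for five minutes, and keep any floating fat. Give some to recipients fresh and unfiltered, and some after 0.4 µm filtration. Signal only from the unfiltered portion would show that contact is unnecessary and make large carriers worth looking for.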